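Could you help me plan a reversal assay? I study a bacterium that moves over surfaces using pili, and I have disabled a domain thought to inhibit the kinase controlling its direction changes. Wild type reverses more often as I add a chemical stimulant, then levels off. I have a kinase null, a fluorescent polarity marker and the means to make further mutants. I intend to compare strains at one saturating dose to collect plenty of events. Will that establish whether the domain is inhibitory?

That dose alone could give you the opposite of the right answer. You might expect a strain without its brake to reach the usual plateau early and stay there. Under strong stimulation, however, it can almost stop reversing and resemble a kinase null. FrzE receiver mutants of Myxococcus xanthus behave this way, probably because they signal too much.

1. Titrate the mutant, wild type and kinase null from zero through the wild-type plateau, sampling closely around half the plateau dose. Allow the mutant curve to begin above wild type and fall below it, and do not force a saturating fit. Find any crossover in your own data and compare the strains on each side.

2. If reversals collapse, remove a nonessential amplifier of the pathway from the mutant. This is the test that separates the explanations. Cells with excess signal should resume reversing at high dose, perhaps only at the moderate rate of the amplifier single mutant, so include that strain. Cells short of signal should gain nothing. Check low doses too, where a double mutant resembling your original mutant would suggest that the two regulators act independently.

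3. Activate the pathway genetically, using a hyperactive receptor and no chemical. If the receptor alone gives frequent reversals but adding your mutation suppresses them, chemical toxicity cannot explain that loss.

4. Verify the events, because stick-slip movements mimic reversals and blur the difference between a low rate and the null. Image about every 15 seconds for at least 10 minutes per cell. Count a direction change only when your marker switches poles, then divide verified reversals by tracked time.

Extra reversals at low dose, together with a collapse that weakening the pathway relieves, would support an inhibitory domain. Over-signaling would still be a genetic inference with no established molecular mechanism, and your pathway may not invert at all.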